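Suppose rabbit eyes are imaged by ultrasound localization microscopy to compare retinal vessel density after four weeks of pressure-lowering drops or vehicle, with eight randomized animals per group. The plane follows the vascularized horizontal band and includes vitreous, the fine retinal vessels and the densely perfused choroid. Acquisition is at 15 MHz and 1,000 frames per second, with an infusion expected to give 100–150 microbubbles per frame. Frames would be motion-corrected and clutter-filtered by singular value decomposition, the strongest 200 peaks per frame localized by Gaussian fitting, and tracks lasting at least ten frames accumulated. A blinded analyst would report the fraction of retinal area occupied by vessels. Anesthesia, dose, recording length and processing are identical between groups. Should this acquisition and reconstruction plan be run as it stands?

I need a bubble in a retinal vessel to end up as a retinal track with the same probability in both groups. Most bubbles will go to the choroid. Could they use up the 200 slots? Not by themselves, if there are only 100–150. But the algorithm ranks peaks without knowing which are bubbles. Sidelobes from the bright choroid, leftover tissue signal and noise all compete, and I have no assurance that a faint retinal echo beats them. The ten-frame rule can discard false peaks afterward, but it cannot restore real ones that were never selected.

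That argument only tells me the loss is possible. Its severity is something that had to be observed by experiment: with singular value filtering alone, a cap above the expected bubble count can remove the retinal vessels altogether. The evidence is thin, and competition for slots is only the likely explanation, but my entire endpoint sits in that layer. Losing it equally in both groups would leave nothing to compare.

So I would not run this unchanged. I would first process one pilot eye twice, capped and uncapped, to see whether connected retinal vessels appear that stand out from the avascular vitreous. Since lifting the cap also lets in false detections, I would measure density only after further clutter and noise suppression, accepting peaks against the vitreous noise level instead of a quota. I would then lock that pipeline for all sixteen animals.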